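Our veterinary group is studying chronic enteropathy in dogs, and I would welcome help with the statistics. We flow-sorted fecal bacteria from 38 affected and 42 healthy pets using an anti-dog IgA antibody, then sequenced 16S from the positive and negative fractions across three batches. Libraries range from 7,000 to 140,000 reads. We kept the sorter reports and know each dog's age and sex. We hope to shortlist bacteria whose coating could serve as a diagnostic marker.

The usual first move is to rarefy everything to 7,000 reads, score coating and compare the groups. However, a dog whose fractions began at 140,000 and 7,000 reads may score differently from one with balanced libraries, even after rarefaction. One unproven explanation is that denoising has already stripped rare variants from the smaller library. How much this matters must be checked in your own dogs.

Start by storing rel_depth = log2(IgA+ reads / IgA− reads) from each dog's raw totals, and graph it by health status and batch. If pairs are balanced throughout, adjustment will change little. If sick and healthy dogs occupy nearly separate ranges, resequence or describe the result as confounded.

Next, rarefy and discard taxa missing from 75% or more of the dogs in any batch. Add a pseudocount to the relative abundances, pos and neg, and calculate index = −(log pos − log neg) / (log pos + log neg).

Run PERMANOVA on Euclidean distances to assess rel_depth and batch. Then assess disease with both accounted for, shuffling within batches. Build your shortlist from index ~ disease + rel_depth + batch + age + sex, controlling the false discovery rate. Bootstrap the candidates, as these scores are not normally distributed, and require a consistent direction across batches.

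Now challenge each candidate. Graph it against rel_depth within each group, restrict it to dogs with comparable imbalance, exclude zeros, and rescore it as log2(pos/neg) with a half-read pseudocount. Be wary of any that fade under these checks or under adjustment. Soil or water organisms that seem IgA-negative and fluctuate by batch may be contaminants.

Finally, compare rel_depth with the sorter's cell counts and IgA+ percentages, because disease could alter coating and thereby read yield. Present the models both with and without the depth term.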